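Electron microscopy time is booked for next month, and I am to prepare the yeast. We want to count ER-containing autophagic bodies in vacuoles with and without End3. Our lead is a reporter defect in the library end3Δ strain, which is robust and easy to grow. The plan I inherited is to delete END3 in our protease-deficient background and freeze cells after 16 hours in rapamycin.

That robustness is wrong for an end3 null and probably reflects a suppressor. I should expect a fresh knockout to die extensively overnight, leaving me sectioning dead cells and unrepresentative survivors. I will check with a viability stain, but plan on End3 and Pan1 degrons, giving 250 µM auxin for 90 minutes and confirming depletion before adding 200 ng/mL rapamycin. Since depleted cells may also die overnight, I will score Atg11 colocalization with Atg40 by fluorescence at zero and three hours. The overnight sections can use the milder myo5Δ.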